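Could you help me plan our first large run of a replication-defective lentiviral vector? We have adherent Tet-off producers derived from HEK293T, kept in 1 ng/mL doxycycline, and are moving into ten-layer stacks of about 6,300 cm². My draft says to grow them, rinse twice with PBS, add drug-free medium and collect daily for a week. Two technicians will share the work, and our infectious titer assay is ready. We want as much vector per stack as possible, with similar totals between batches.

The most useful change is to delete both PBS rinses. These cells attach weakly, and washing tends to lower the week's yield and make it less repeatable, probably because each operator loosens the layer to a different degree.

Medium changes remove enough drug on their own. The concentration left is the starting concentration × retained volume / (retained volume + fresh volume). If 25 mL stays behind and you add 1,225 mL, that is 0.02 ng/mL, ignoring drug inside cells. The next change lowers it further.

1. Seed about 20,000 cells/cm², or 126 million per stack, and grow for 96 hours with doxycycline. Poly-L-lysine coating is unlikely to help, so leave it out.
2. Drain gently, and do not rinse with anything, even medium.
3. Straight away, slowly run in 1,000–1,500 mL of warm, doxycycline-free complete medium (0.16–0.24 mL/cm²).
4. Level the liquid across the layers and incubate.
5. Discard the medium at 24 hours and replace it.
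6. Collect and refeed at 48 hours, then every day until the cells are detaching substantially.
7. Measure infectious titer and detached cells in each collection.
8. Sum titer × volume over all collections and divide by growth area. Compare replicate vessels on this figure, including when choosing a fill volume, as more medium may only dilute the vector.

Confirm your settings in full stacks, allowing for roughly a quarter less per area than in single layers. Do not rank conditions by their first harvests, because a washed culture can peak early and then fall steeply, even with little cell loss.

The evidence is limited to one producer pool, and the size of the benefit is uncertain. Run rinsed and unrinsed vessels side by side to check it in your line, and also if you use much more doxycycline, need only early harvests, or see slow induction in an intact layer.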